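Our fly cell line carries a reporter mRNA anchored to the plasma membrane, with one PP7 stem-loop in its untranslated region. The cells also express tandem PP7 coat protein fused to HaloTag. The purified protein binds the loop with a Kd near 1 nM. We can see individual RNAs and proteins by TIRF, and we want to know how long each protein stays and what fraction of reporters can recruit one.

Each trace alternates between visits and vacancies. Despite nanomolar affinity, visits in mammalian cells can last only seconds, so slow frames miss them and bridging gaps joins different molecules. Remeasure in flies.

If departure has constant rate 1/τ, a fraction exp(−T/τ) of visits outlasts T. Therefore, label sparsely, image every τ/10 (initially 0.3 s), and fit unbridged on-times. Disappearance means dissociation if the RNA persists, dwell ignores laser power, and a weaker loop shortens it.

Because loops refill, long visits eventually occur. Score recruitment separately, with fuller labelling and 2 s frames, as one visit of at least 8 s within 5 min.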